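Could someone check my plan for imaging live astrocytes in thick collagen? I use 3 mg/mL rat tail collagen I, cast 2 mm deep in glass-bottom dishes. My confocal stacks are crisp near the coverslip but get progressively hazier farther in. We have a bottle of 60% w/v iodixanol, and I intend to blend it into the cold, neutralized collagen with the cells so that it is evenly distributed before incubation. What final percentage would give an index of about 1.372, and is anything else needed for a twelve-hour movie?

**Best answer:** You need about 23%, but it should diffuse into a gel that has already set. Iodixanol interferes with the fibril formation that solidifies collagen, so your blend is likely to come out of the incubator still runny. As little as 3% can do this. The triple helix survives, and the collagen can gel again once the iodixanol is dialyzed away.

Use this order instead.

1. Bring the collagen to neutral pH and 1x salt on ice. Add astrocytes suspended in normal medium, making sure that neither component contains iodixanol.
2. Cast as thin a layer as you can use, and leave it at 37°C for 30–60 minutes. It should turn cloudy and resist flowing when you tip the dish.
3. Prepare isotonic medium with 23% w/v iodixanol and lay it over the gel. That figure comes from (1.372 − 1.335) / 0.0016.
4. Swap in fresh overlay two or three times to offset dilution by water from the gel. Diffusion time scales as thickness squared over diffusivity, so estimate four hours at 2 mm, or one hour if you halve the depth.
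5. Fine-tune the concentration with a refractometer and by inspecting your deepest slices.
6. Record with iodixanol still in the bath, or the match will wash away.

Do a rehearsal before committing cells. The inhibition rests on limited evidence from bovine collagen, and neither rat tail collagen nor the effect of soaking finished gels has been tested. Set up one dish without iodixanol, one soaked as above and one blended as you proposed. Tip them or use a rheometer, since successful matching also makes gels less cloudy. If just the blend flows, iodixanol is the probable reason. Keep the soaked dish warm for all twelve hours to see that it holds, and then confirm that astrocytes survive and extend processes under those conditions.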